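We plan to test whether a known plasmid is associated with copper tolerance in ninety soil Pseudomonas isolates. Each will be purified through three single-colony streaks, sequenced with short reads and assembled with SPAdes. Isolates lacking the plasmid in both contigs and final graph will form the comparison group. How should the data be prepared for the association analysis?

**Model answer.** Mixed cultures are the obvious concern, but repeated streaking makes them unlikely.

More troubling is that group membership rests on two observations with one prerequisite. If that fails, both mislead together. Thus two antibody stains can miss a protein demonstrably present in mouse tissue extracts, possibly because its conformation hides it from each.

Here both searches require the assembler to retain the plasmid. Overlooked carriers would enter the comparison group, probably weakening any real association.

SPAdes can discard complete E. coli plasmids from contigs and graph despite adequate reads, so these Pseudomonas negatives need verifying against their reads before analysis. Map trimmed reads to plasmid and assembly together, and reassign isolates showing nearly full coverage at the relative depth of confirmed carriers. Coverage of mobile elements alone does not qualify. Use PCR on the sequenced DNA for uncertain isolates, and only then fix the groups.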